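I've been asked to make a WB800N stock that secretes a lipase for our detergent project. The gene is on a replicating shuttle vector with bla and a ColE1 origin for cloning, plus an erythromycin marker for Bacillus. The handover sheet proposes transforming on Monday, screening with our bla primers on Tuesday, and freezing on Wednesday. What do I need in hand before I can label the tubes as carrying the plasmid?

Tuesday's screen would tell me nothing. WB800N already has bla, the ColE1 origin and much of tetA, from a pBR322-derived plasmid integrated at ispA. I'll order primers for our lipase construct and make sure untransformed cells give no band with them.

That still leaves the gene's location open. My vector matches the chromosome, and B. subtilis recombines homologous DNA, so some resistant colonies may have no free plasmid. There is no established rate to lean on, which means looking at several clones.

I'll take six, treat the cells with 1 mg/ml lysozyme in resuspension buffer for 30 minutes at 37 °C, and miniprep them. Each prep goes on a gel, uncut and digested, next to the original vector. I want free plasmid and all the predicted fragments. An extra integrated copy would remain possible, but the label would be true.

If many lack plasmid, my first fallback is KO7A, which has no known vector remnants, though I can't promise more lipase from it. I'm moving the freezing to Friday, after the gel.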